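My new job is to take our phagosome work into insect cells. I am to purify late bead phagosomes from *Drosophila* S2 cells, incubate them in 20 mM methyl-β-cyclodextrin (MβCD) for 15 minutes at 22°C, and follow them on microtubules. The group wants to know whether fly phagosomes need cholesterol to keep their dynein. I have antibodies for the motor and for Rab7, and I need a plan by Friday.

My instinct is to use Rab7 as the reference, but that could mislead me. In mouse macrophage phagosomes, MβCD takes away around half the Rab7 and flotillin, while dynein stays on and becomes less clustered. Rab7 alone would suggest that the motor had left, and the ratio would suggest that it had doubled. I can't assume that flies behave this way, especially as labs don't all agree on the effect, so I need to find out directly.

1. I'll split each preparation into mock and MβCD samples, count the phagosomes after washing, and blot equal numbers. This matters most. Dynein and Rab7 will each get a separate treated-to-mock value, repeated across independent preparations.

2. I'll image both proteins on individual phagosomes, recording total signal and patchiness. I'll trust the measurement if images and blots agree about which proteins fall.

3. I'll run motility on that same material. Extraction leaves fewer phagosomes moving and shortens their stalls in a trap, though as far as I know that may be limited to *Dictyostelium*. Poor movement won't tell me that dynein is gone.

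4. I'll treat dynein-coated beads alongside. If their speed and motile fraction hold, MβCD spares the motor's basic movement. That won't test membrane adaptors.

5. I'll give a parallel sample 4.2 μM purified *Leishmania donovani* lipophosphoglycan for 15 minutes at 22°C. It disperses dynein and impairs transport while preserving cholesterol, Rab7 and dynein staining, which I'll confirm in fly material. That would show transport falling without Rab7 loss, although adaptors or membrane mechanics could be responsible instead of dispersal.

If dynein drops with Rab7, I'll report motor loss as a possible cause of any transport defect. If only Rab7 drops, I'll report no detectable loss of dynein per phagosome, allowing that a small one could escape me, and turn to its arrangement and activity.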